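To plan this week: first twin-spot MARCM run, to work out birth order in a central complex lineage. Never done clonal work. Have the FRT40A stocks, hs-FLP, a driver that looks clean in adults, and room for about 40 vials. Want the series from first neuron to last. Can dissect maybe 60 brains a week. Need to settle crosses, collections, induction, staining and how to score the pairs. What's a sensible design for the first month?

Use the first month to establish induction and a coarse birth order. You will get about 120 to 150 brains after the first adults emerge, so a complete series will take several more months.

This week, check that one FRT40A arm carries UAS-mCD8::GFP with the rCD2 microRNA and the other UAS-rCD2::RFP with the GFP microRNA. Progeny need both arms, hs-FLP and your driver, which should not be on 2L. If these are not yet combined into two parents, allow at least two extra generations. Set up four crosses of about 15 virgins and 8 males at 25°C, using hs-FLP mothers if it is X-linked.

Take 8 to 12 hour egg collections in yeasted vials. Shock each vial once, at roughly 0, 24, 48, 72 or 96 hours after hatching, with four vials per window. Add four embryonic and four unshocked vials, leaving room for repeats. Start with 20 minutes in a 37°C bath, submerged above the food and larvae, and try 40 minutes on half. Dissect from week three, then shorten shocks where clones overlap and lengthen them where clones are scarce.

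Use adults aged 3 to 5 days, selecting against balancers. Fix brains for 20 to 30 minutes in 4% paraformaldehyde. Stain with chicken anti-GFP (1:1000), rabbit anti-DsRed (1:500) and nc82 (1:30) for two nights at 4°C, followed by two nights in secondaries.

The informative pairs are one or two neurons beside a larger, oppositely colored neuroblast clone. Record the small side's morphology and count the large side, since fewer remaining cells means a later birth. Seek three examples per type, and set aside overlapping clones.

Check early whether your lineage is type II, as many central complex lineages are. If so, the small side can be an intermediate progenitor's whole family, which needs its own internal ordering. Your driver may also miss the first or last neurons, so confirm the endpoints with a broader one.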